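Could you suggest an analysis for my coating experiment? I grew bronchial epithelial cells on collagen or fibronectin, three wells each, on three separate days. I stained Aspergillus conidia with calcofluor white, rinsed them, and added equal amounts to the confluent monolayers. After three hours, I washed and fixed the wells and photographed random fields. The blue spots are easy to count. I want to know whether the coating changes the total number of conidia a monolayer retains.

Go ahead and count the spots. Calcofluor misleads when it is added after coculture and dimness is read as uptake, because conidia outside epithelial cells can stain weakly too. Yours were stained before they met the cells, so the dye simply locates them, and your total includes both inside and outside conidia.

Use the same detection settings throughout. Divide each well's count by the area photographed, average the wells for each coating on each day, and compare the coatings paired by day. Report retained conidia per square millimeter.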